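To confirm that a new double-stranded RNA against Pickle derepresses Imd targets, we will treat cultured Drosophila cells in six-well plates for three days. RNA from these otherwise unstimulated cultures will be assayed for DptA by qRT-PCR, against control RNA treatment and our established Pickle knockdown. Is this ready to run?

Review: Using one marker to detect excess activity can fail when stimulation has already taken it near its limit. That may be why Diptericins can miss lost Imd inhibitors six hours after heavy Providencia rettgeri infection, when Attacin D reveals them. Some stimuli also add Toll input, which can conceal repressors of Relish-only transcription.

Both problems involve a challenge, and these cells receive none. Diptericin starts far below full induction, where Pickle depletion can raise it enormously. Experience varies between labs, but your established knockdown already provides the check. Go ahead with DptA, and report both knockdowns as fold changes over the control treatment.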